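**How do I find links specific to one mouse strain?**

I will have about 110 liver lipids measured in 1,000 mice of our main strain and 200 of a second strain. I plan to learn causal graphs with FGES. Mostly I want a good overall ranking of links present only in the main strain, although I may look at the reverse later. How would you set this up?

Bootstrap both strains at their full sizes. Repeatedly draw 1,000 and 200 mice with replacement, fit each draw, and calculate:

score = fraction of main-strain graphs with the link − fraction of second-strain graphs with it

You may be advised to use 200 from each. For the bigger group's unique links, that gives the same AUROC or a lower one. Do expect some false leads either way, since 200 mice can miss weak links that both strains have.

For your later question, matching does tie or win on AUROC. Compare the second strain's bootstraps with repeated 200-mouse subsets of the main strain, taken without replacement, and flip the subtraction.

This is known for sparse linear Gaussian networks and artificially altered biomedical data, so applying it to real strains is an extrapolation. Split your main strain five to one, permute different lipids in each piece, and score both schemes against graphs from the whole set permuted likewise. Follow with lipid-like simulations at your sample sizes. Unless matching wins those checks, keep all 1,000 mice for your main question.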